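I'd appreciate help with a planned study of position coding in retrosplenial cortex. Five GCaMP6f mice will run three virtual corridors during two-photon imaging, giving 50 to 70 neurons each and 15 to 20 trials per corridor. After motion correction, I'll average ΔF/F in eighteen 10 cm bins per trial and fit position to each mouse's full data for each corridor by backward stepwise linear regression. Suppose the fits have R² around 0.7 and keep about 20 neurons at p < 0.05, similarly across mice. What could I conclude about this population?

The first thing to check is how good a fit you could get from noise, since you are selecting neurons and evaluating them on the same data. Each fit has 270 to 360 observations and 50 to 70 candidate predictors. With independent noise, even the full model would give an R² of only about 0.14 to 0.26, and selection would retain a handful of cells with a lower R².

Neighbouring bins aren't independent, because both calcium signals and position change smoothly. That might roughly halve your effective sample size and lift a chance R² to around 0.3 or 0.4, with more cells falsely retained. To reach 0.7, you would need only about 100 effectively independent observations or fewer, which is unlikely with a fast indicator and this many traversals. Slow drift also helps little, because position resets on every trial. Overfitting will flatter your fit, but it is unlikely to create it.

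The individual neurons are less secure. Their p-values are biased by selection and autocorrelation, and correlated cells can substitute for one another. A neuron sharply tuned to the middle of the corridor may also be dropped because it contributes little to a linear ramp. Separately, visual features and running speed vary along the corridor, so the fit doesn't identify what drives the position-related activity.

You could reasonably conclude that the retrosplenial population carries substantial, linearly readable information about position within each corridor, consistently across mice. Report 0.7 as an in-sample fit, and expect roughly 0.5 to 0.6 on new trials. You can get that figure by holding out whole trials and repeating selection within each training set, with independent circular shifts of position within trials as the null. Treat the 20 neurons as one sufficient set of predictors, without taking them as a count of position-coding cells.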